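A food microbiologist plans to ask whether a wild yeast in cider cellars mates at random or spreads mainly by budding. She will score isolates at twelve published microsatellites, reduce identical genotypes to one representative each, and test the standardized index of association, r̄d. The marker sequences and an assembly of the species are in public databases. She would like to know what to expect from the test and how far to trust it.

Question 1. What should she check before treating the markers as twelve loci?

She should check where they lie, by searching the assembly with blastn and comparing boundaries. Differently named markers overlap in the panel for a needle blight fungus. Whether her yeast panel has the same feature is unknown, but looking costs little.

Question 2. If one marker lies inside another, what should she expect from using both?

The two are tightly linked, so the test's assumption of unlinked loci fails. Her r̄d is likely to be too high, favouring budding even if mating is random. There is no established size for this bias, so she must compare analyses with and without the overlap.

Question 3. How should she make that comparison and reach a verdict?

Her first option is to discard one of the pair, redefine genotypes from the remaining eleven, clone-correct and run 999 permutations, then repeat with the other discarded. If the outcome matches the full panel's, she should call it robust to pruning. Otherwise, she should assess lost power by dropping one unrelated marker from the twelve, and report the pruned result together with that control.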